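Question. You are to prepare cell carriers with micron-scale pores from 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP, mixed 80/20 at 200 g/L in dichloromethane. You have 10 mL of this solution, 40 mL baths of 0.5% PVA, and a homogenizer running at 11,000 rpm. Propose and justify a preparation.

Model answer. One quantity is left open, the oil per bath, and it invites an extreme: very little for rapid hardening, or plenty for a large harvest. Useful output often peaks partway along such a range, because pushing further brings competing losses. Prolonging hot lysis of blood spots overnight, for example, frees more human DNA but can lose malaria parasite DNA, for reasons unknown.

Here either extreme sacrifices pore size. Quick hardening may trap PVP in tiny domains, whereas slow hardening may let it leave.

The position of the peak is an empirical fact. Pores are submicron at 1% oil to water, micron-scale at 2–2.5%, and small or absent at 3% and above. Keeping under dichloromethane's solubility of about 1–1.5% supplies too little oil. I would therefore use 0.8 mL per 40 mL bath, homogenize for one minute, evaporate overnight at room temperature, freeze-dry and wash. I would verify PVP removal by FTIR and pores by SEM, and prepare additional baths if more particles were needed.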